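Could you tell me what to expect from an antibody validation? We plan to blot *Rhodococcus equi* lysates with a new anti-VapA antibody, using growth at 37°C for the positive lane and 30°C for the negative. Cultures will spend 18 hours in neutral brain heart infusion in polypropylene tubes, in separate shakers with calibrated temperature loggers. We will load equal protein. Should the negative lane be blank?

Most people would worry about the cooler shaker running warm, but your loggers cover that.

I am less sure of a negative control that assumes any example of a routine supply will behave like any other. Batches differ in properties that nobody certifies, and results can follow the batch. A nucleic acid drug, for example, can pass a stability test in one human serum and fail in another, because their degrading enzymes differ in activity.

Your equivalent of the serum is the culture tube. Some plastics raise vapA mRNA about 70-fold over glass at 30°C, and VapA protein can appear too. The cause is unknown, and lots of a single product may do this always, sometimes or never. So you could see a real band in the negative lane and discard a good antibody as nonspecific.

Grow the starters and both sets of cultures in loosely capped glass, inoculating 3 ml per 16 mm tube at OD600 0.1 and harvesting at the same growth phase. With a specific antibody, you should then see VapA at 37°C and none at 30°C. Before going back to polypropylene, confirm that several tubes from each lot match glass at 30°C.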